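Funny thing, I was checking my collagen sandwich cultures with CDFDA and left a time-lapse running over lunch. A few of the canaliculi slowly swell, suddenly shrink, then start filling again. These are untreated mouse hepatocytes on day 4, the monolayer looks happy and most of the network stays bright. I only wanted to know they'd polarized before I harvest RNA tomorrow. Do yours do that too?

Yes, that's normal for sandwich cultures. Sealed canaliculi swell as the cells secrete into them, then empty when the surrounding actomyosin contracts or a junction briefly opens, and fill again.

It also answers your polarity question. The cells are cleaving CDFDA, exporting the fluorescent product through Mrp2, and holding it behind working tight junctions. With a healthy monolayer and most of the network staying bright, you don't need another check.

Go ahead and harvest tomorrow. If you have parallel wells, take the RNA from those that were spared the dye and the lunchtime illumination, and keep the movie as your record of polarization.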